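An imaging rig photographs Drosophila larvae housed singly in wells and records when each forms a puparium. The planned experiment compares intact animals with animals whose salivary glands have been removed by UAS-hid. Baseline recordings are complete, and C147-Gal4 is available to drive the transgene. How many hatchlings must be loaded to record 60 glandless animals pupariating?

Each recorded puparium comes from a larva that survived three hazards: ordinary rearing, gland loss, and Hid expression elsewhere. Writing each survival probability as conditional on the preceding ones gives

p = b × g × e.

Loading n hatchlings yields np puparia on average. With UAS-hid, C147, AB1, T155 and 34B leave no surviving larvae, probably because expression in vital tissues makes e effectively zero. Increasing n cannot compensate.

First raise e by choosing GawB-derived hsp70-Gal4 and giving no heat shock. It is constitutively active in larval salivary glands. Hold the wells at 25°C and always below 30°C, even under the lamps, since heat can induce Gal4 everywhere.

Next protect g. Saliva probably lubricates food, so supply fresh paste of roughly equal parts dry yeast and water, kept moist.

Survival rates are not established, so estimate p in a pilot plate. Include UAS-nuclear-GFP to verify that glands disappear with hid and remain without it. Then load n ≥ 60/L hatchlings, where L is the lower confidence limit for p.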